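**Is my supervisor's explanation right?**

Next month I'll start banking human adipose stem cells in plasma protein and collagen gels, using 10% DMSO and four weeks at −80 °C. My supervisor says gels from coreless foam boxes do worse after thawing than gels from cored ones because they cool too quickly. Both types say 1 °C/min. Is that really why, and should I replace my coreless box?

**Best answer**

That explanation is possible but unsettled, as differences between cell or gel batches could also be responsible. Such boxes can differ about threefold in cooling time, and gels from the faster one show weaker secretion and more late death despite similar next-day viability.

Record the temperature of a medium-filled vial in your full box. If it crosses from −10 to −40 °C in far less than 30 minutes, share one batch between it and a slower box. Whatever the curve, follow survival, growth and IL-8 through 96 hours beside unfrozen gels. Replace your box if a slower one gives better recovery.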